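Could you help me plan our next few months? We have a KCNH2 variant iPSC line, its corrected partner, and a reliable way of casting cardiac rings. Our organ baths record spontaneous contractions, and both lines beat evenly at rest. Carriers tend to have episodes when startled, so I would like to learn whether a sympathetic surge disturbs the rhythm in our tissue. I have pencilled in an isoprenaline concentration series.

Spend those months giving the rings nerves that carry the variant. KCNH2 also acts in sympathetic neurons and its variants can make them overactive. Isoprenaline bypasses that defect and may even regularize beating, giving you false reassurance.

**Grow the neurons during the first six weeks.** Set 250,000 iPSCs in 50 µL of collagen at 1 mg/mL, and feed with Neurobasal-A containing B27, N2 and ascorbate. Follow this schedule, then verify PHOX2B, TH and DBH expression.

| Days | Additions |
|---|---|
| 0–5 | 10 µM SB431542, 100 nM LDN193189, 3 µM CHIR99021, 10 µM DAPT |
| 3–10 | 100 nM retinoic acid |
| 3–15 | 10 ng/mL BMP4 |
| 10–15 | 10 ng/mL FGF2 |
| 10–28 | 5 ng/mL TGFβ1 |
| 15–28 | 2.5 µM DAPT |

**Fuse during the next six.** Lodge each day-40 organoid between the arms of a four-week ring of 80% cardiomyocytes and 20% fibroblasts, in half neural, half cardiac medium. Prepare fully corrected tissues, fully mutant tissues, and corrected muscle with mutant neurons, which asks whether the nerves suffice. Allow for roughly a third not responding, and report them.

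**Then stimulate the nerves.** Take a baseline with calcium titrated to half-maximal force. Block cholinergic effects with 100 nM atropine and apply 30 µM nicotine while recording. Use the first 30 seconds, before the response fades. Compare the change in interbeat-interval standard deviation among groups, and look for extra beats, since smooth acceleration also widens the spread.

**Finish with the checks.** Controls should accelerate, with reversal by propranolol. Give nicotine to nerve-free mutant rings, and run 1 µM isoprenaline separately. Try 1 µM propranolol beforehand, remembering that persistent irregularity does not clear the neurons. Try 50 µM mexiletine before a second nicotine challenge, with mexiletine-free repeats to reveal desensitization. That dose is supraclinical and affects both nerve and muscle. Confirm any afterdepolarizations electrically.

Experience with this approach spans few variants, so let your hybrids show whether it applies to yours.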